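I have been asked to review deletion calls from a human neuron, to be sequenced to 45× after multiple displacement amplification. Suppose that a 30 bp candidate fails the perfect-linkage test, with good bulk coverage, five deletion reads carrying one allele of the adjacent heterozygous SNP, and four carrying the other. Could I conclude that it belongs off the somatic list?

An absolute test makes me wonder about real cases that just miss it, as when true synapses go uncounted for lacking one customary stain. For deletions, the danger is that faulty mapping or clipping makes a supporting read look like reference, spoiling an otherwise consistent haplotype. That costs about 30% of true events.

But that explanation needs the failure to rest on a reference-looking read. Here it would rest on deletion reads from both parental chromosomes, whereas a single somatic deletion arises on one. Forgiving a stray reference read would change nothing, since any support on the second haplotype is proper grounds for rejection. I would discard the candidate as usual.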